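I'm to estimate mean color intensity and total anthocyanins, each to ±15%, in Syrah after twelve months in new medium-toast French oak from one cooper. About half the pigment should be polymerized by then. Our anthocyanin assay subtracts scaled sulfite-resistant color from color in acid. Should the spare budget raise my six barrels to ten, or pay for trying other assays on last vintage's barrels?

One of my two outcomes is never read directly. It is what remains when one reading is taken from another. As two such readings draw together, the remainder shrinks while their fluctuations don't, so it can scatter far more, proportionally, than either of them.

Polymerization will push my sulfite-resistant term toward the acid reading. That is probably why this assay can give a between-barrel coefficient of variation (CV) of 30–50% after a year, even from one cooper, while color intensity sits near 3%. Taking 37%, six barrels give a 95% interval of ±39%, and ten still give ±26%. I'd buy four barrels and miss the target anyway, since it takes about 26.

So the money goes on the assays. HPLC and the pH-differential method can give CVs of 3–10% in other wines, though the reason is unknown and I can't assume ours will follow. I'll sample the year-old Syrah barrels individually and run all three methods on the same samples. Then I'll solve n = (t × CV/15)² for each, with n − 1 degrees of freedom. If either alternative comes in at 10%, about five barrels will do, and my six are enough.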